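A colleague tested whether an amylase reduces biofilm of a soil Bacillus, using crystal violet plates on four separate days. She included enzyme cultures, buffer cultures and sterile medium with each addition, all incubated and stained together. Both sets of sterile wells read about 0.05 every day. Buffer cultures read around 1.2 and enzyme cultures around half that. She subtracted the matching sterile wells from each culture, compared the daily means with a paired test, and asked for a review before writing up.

Her calculation is appropriate. Matching blanks cause trouble when an added protein retains appreciable dye in sterile wells but contributes less in a culture. Subtracting the sterile reading then takes away too much, and a thin biofilm can appear inhibited when nothing has changed.

That requires the protein to raise the sterile reading, and hers does not. Enzyme and buffer give the same low value without bacteria, while the cultures differ by roughly 0.6. She is subtracting essentially the same number from both arms, so her choice of blank cannot have produced the gap.

She should finish in the ordinary way.

1. Average the replicate wells for each of the four conditions on each day. Wells sharing an inoculum are technical replicates, so the sample size is four.

2. Plot the raw daily means, including the sterile wells. This shows readers that the blanks agree and that untreated biofilm is far above background, leaving plenty of room to see a reduction.

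3. Keep the existing correction, which is enzyme culture minus sterile enzyme medium, and buffer culture minus sterile buffer medium.

4. Take the corrected enzyme value minus the corrected buffer value for each day. Run the paired t-test as she has done, since pairing allows for shifts in growth and staining between days.

5. Report the mean difference with its 95% confidence interval. With four pairs, that is the mean plus or minus 3.18 times the standard error of the differences.

6. State in the methods that the enzyme alone did not increase staining. If the interval lies below zero, conclude that the amylase treatment reduced stained biomass under these conditions. Crystal violet stains both cells and matrix, so the wording should not imply killing.

No reanalysis or additional control is needed before she writes this up.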